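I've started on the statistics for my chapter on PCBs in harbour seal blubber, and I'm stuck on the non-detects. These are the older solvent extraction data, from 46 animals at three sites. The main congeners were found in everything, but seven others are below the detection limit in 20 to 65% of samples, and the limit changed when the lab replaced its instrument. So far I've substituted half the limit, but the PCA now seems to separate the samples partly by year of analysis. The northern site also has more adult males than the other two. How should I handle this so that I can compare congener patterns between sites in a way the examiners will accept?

Drop the half-limit substitution, base your main comparison on the congeners detected in every seal, and treat the other seven as censored data in a supporting analysis. Substitution has probably written the instrument change into your PCA, although a real calibration difference could also contribute.

1. Tabulate site against instrument, sex and age class first. If a site was analysed entirely on one instrument and the others on the second, statistics cannot separate the two effects, and you will need to rerun some archived samples or state the limitation.
2. Apply a centred log-ratio transformation to the fully detected congeners and repeat the PCA. This compares patterns independently of total burden. If the year separation disappears, the non-detects were the likely cause. If it remains, examine reference material results and changes in coelution, and check whether analysis year tracks collection year.
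3. Test site using PERMANOVA on Euclidean distances of those log-ratios, with instrument and demographic group included. In R, use adonis2 in vegan with marginal tests, and check dispersion with betadisper. With 46 animals, keep the groups simple: adult males, adult females and juveniles.
4. Analyse the seven individually by censored lognormal regression, for example with survreg, giving each non-detect its own limit. Use the same predictors plus log CB-153, so that you test pattern rather than burden, and adjust for multiple testing. Above roughly 50% non-detects, I would mainly report detection frequencies at a common limit.
5. Check robustness by recensoring each congener at its higher limit and running a rank-based ordination of them all, remembering that this also reflects burden. Then repeat the main comparison in adult males alone, if numbers allow. Males accumulate PCBs with age while females offload them to pups, so demography could mimic a northern site effect.

Ask the lab whether it kept readings below the limit, as these are better than substitutes. For the examiners, cite Helsel's Statistics for Censored Environmental Data Using Minitab and R, and show which conclusions survive each treatment.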